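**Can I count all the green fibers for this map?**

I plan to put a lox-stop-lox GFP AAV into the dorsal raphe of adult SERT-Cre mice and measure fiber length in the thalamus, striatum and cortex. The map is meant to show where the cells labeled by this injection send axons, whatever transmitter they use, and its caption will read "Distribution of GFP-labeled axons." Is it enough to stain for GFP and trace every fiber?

**Best answer**

Yes, staining for GFP and tracing every fiber is the right approach for your question.

Extra work becomes necessary when someone uses this preparation to call a projection serotonergic. Cre-dependent vectors can express without Cre, and an injection site dominated by serotonin neurons does not guarantee that every outgoing axon is a serotonin axon. For that claim, the fibers in each terminal field need co-staining for serotonin or its transporter.

You, however, are asking where the labeled cells project whatever their transmitter. Every GFP axon comes from a labeled cell, so it belongs in your measurement. That holds whether its parent neuron turned on GFP through Cre or without it, and whether it would stain strongly, faintly or not at all for serotonin. Filtering by a second marker would discard fibers that you set out to include.

Confirm injection placement as you normally would, keep staining and imaging consistent across animals, and measure all GFP axons in your three regions. Then publish the map with the caption you proposed.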